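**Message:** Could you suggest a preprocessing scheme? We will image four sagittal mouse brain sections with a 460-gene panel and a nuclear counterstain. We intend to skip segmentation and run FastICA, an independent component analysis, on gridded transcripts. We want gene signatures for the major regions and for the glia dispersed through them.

**Reply:** Your grid will decide how many counts go into each row of the matrix, and the analysis learns only from what changes together across rows. When rows are nearly empty, associations become faint, and that is probably why such an analysis starts assigning a source to each variable separately.

It is tempting to give each glial cell its own square. Those squares would mostly hold scraps of cells, though, and you could end up with a map of Aqp4 where you wanted an astrocyte signature.

Begin at 40 µm. For data like yours, dispersed glia still emerge there with several markers each, alongside the regions, whereas cell-sized squares can give single-gene components. Also grid at 10, 20, 30, 60 and 90 µm. At every width, remove bins with fewer than five transcripts, apply sctransform, keep all genes and request about 100 components. Count each component's contributors, meaning genes loaded at least three standard deviations from its mean loading. Then find where components with one contributor, or at most three, become abruptly more common as the squares shrink, and work safely above that width.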